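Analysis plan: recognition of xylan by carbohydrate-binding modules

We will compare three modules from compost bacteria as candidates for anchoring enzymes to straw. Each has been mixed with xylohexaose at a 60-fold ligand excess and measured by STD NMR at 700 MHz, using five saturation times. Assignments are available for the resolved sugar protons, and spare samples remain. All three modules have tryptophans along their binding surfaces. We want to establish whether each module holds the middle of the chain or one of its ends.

Eligibility for numerical mapping will be decided separately for each module, before any normalization. Stacking on tryptophan can cause large binding shifts, and exchange can then broaden a contacting xylose until it gives no STD, even with ligand in excess. A routine map could make a module that holds the middle appear to prefer an end.

**Reference.** We will record free xylohexaose in the same buffer, at the same field and temperature. Signals already broad in this spectrum will be classed as undetermined.

**Primary check.** We will overlay the reference with each mixture's off-resonance spectrum and tabulate the width and height of every assigned signal. Reporter protons will be chosen only afterward, so that weakened signals are not discarded unnoticed. We will also inspect spectra without a relaxation filter, which would suppress broad lines.

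**Modules without marked selective broadening.** We will calculate STD = (I_off − I_on)/I_off, fit initial build-up slopes to reduce longitudinal relaxation bias, and set the strongest proton to 100%.

**Modules with severe selective broadening.** We will produce no percentage map, since slope fitting cannot recover lost signals. Protons that broaden only with protein will be marked as probably involved, with STD recorded as unmeasurable. Surviving protons with clear STD will receive a separate symbol.

**Interpretation.** Broadened internal residues alongside terminal STD will be read as probable participation of both, possibly through alternative binding registers. Only residues that remain sharp and lack STD will be reported as "no contact detected." Percentages will be compared among modules that pass the primary check, and all other comparisons will be qualitative.

**Controls and limits.** The line shapes only suggest exchange, so we will add more ligand to look for sharpening and repeat at another temperature. Uniform broadening will prompt checks of shimming, viscosity and aggregation. We will not convert widths into distances or affinities.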